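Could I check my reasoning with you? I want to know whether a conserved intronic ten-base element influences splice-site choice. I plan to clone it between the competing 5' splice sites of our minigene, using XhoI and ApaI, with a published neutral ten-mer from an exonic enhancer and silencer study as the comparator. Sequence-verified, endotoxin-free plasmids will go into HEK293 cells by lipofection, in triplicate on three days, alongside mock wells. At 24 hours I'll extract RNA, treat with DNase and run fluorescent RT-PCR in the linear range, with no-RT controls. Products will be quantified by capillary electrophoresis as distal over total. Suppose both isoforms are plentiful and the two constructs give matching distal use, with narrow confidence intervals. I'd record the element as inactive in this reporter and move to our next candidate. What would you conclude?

Your measurement is the balance between two splice sites in one construct relative to another, so a match tells you that the two inserts have similar effects. Whether that shared effect is zero is a separate question.

Several ways of hiding a difference seem unlikely here. Both isoforms are plentiful, so the reporter is not pinned at either extreme. Plasmid DNA could mimic unspliced RNA, but DNase, no-RT controls and separation by size address that. The shorter product may amplify more efficiently, but this bias applies to both constructs and should not erase a substantial shift in the linear range. Transfection efficiency largely cancels in a ratio, and equal insert lengths keep the spacing constant.

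The comparator is harder to dismiss. Its neutrality was established in a test of exonic activity, presumably with different neighbouring bases. In your reporter it is exonic when the proximal site is used and intronic when the distal site is used, and a protein bound there could influence either site. Its junctions with the XhoI and ApaI sequences can also create new binding motifs, particularly since ApaI contributes a run of three guanines. If the comparator and your element both push splicing in the same direction, you could obtain exactly this match, narrow intervals included. The plan also contains nothing showing that a ten-base insert at this position can move the ratio, so an insensitive position would look the same.

I would conclude only that the element behaves like this particular ten-mer, and I would make two additions before dropping it. First, include two or three further length-matched controls, including a mutated version of your element, with their junctions checked for splicing motifs. Second, put a known silencer in the same position. If the silencer shifts splicing while your element clusters with the controls, record it as inactive in this reporter. Inactivity may well be the answer, but I am fairly confident that one comparator leaves a real risk of discarding a functional element.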